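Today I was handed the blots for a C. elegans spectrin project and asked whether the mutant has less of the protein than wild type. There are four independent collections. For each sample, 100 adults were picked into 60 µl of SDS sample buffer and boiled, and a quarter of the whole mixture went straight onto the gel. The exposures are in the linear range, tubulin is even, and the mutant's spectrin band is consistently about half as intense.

Could this protein have gone missing during preparation? That happens when a detergent-free homogenate is cleared, because even a slow spin can pellet more of a membrane-bound protein in one genotype and make the supernatant look depleted. These worms, though, were boiled in SDS and loaded with nothing spun out. There is no discarded pellet to account for, so the lanes already represent total protein. I will normalize spectrin to tubulin, calculate the mutant-to-control ratio for each collection, and report the decrease in abundance with its uncertainty.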